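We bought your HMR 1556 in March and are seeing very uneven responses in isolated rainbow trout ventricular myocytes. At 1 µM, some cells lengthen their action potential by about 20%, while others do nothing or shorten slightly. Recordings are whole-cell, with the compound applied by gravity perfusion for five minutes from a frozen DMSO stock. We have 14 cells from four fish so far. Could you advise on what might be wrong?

The likeliest explanation is that IKs contributes little in these cells under basal conditions, so a small drug effect is being mixed with recording drift. Trout ventricular repolarisation relies mainly on IKr and IK1. A concentration of 1 µM is ample for mammalian IKs, and going much higher risks blocking other channels.

We would check these causes in order:

- Action potentials often drift in whole-cell recordings, and calcium current rundown or seal leak can change them in either direction. Require three to five minutes of stable baseline, pace at a fixed rate such as 0.5 Hz, and hold the bath temperature constant. Perforated patch with amphotericin B reduces rundown, including that of IKs.
- IKs may really vary between cells or fish. Plot your 14 responses by animal, baseline duration and time since break-in. Clustering by fish suggests biology or isolation quality, while a trend with time suggests rundown.
- Delivery may be uneven, as the compound is poorly soluble in water and can be lost to tubing. Use single-use aliquots, check that they are fully dissolved, and dilute fresh each day. Prime the line, match flow rates and DMSO (0.1% or less) between reservoirs, and apply until the response plateaus, allowing up to ten minutes.

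The quickest test is to interleave drug and vehicle-only cells with identical timing. If vehicle gives a similar spread, drift is responsible. Prolongation that starts with application and reverses on washout supports a drug effect, although washout may be slow.

If the result remains unclear, measure IKs directly. Block IKr with 1 to 5 µM E-4031, step to about +40 mV for several seconds, and look for an HMR 1556-sensitive tail at −40 mV. Mammalian potency may not carry over to trout, so before crediting any prolongation to IKs, check that the compound reduces this tail and mainly lengthens late repolarisation (APD80 minus APD25).

These results alone do not suggest a faulty batch, but guinea pig myocytes or cells expressing human KCNQ1/KCNE1 would test your stock. If it fails there, please send us the lot number, storage details and example traces.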